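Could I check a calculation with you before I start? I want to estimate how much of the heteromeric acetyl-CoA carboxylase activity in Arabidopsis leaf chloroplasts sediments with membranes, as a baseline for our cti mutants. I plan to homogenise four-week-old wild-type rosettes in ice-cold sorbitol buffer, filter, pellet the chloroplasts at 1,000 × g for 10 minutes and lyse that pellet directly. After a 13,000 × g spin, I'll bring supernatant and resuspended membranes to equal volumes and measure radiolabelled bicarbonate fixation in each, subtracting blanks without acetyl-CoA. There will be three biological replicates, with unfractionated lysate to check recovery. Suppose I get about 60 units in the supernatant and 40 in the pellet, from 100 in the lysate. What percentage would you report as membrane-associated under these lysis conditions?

The arithmetic is 40 out of 100, so I'll follow the enzyme to see whether that fraction means what you want it to.

At homogenisation, the heteromeric enzyme sits inside chloroplasts, while the homomeric enzyme, which fixes bicarbonate in the same reaction, is mostly cytosolic. Could it come along? It is diluted into the buffer, stays soluble at 1,000 × g and is poured away. An unwashed pellet retains perhaps a few percent of that liquid, as a rough estimate. Arabidopsis also has a plastid homomeric form, ACC2, but it is normally scarce in wild-type leaves. Even if these supplied five of your 100 units, all soluble, the answer would only move to 40/95, or 42%. Reaching 50% would take 20 contaminating units, which is unlikely after pelleting the chloroplasts.

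Next, the heteromeric enzyme spends ten cold minutes in the pellet before lysis dilutes it into your buffer. It loses its light-dependent activation, and its subcomplexes can come apart. If the spin separated partners that need each other, I'd expect the fractions to sum to much less than the lysate. Yours sum to 100, which argues against substantial loss. Its attachment to membranes may depend on salt and dilution, but you have already limited the claim to these lysis conditions.

Finally, a soluble molecule could be trapped in the membrane pellet. With ordinary thorough lysis and a drained pellet, I'd expect that to contribute a few units, well short of 40. Because the fractions have equal volumes, their activities compare directly.

I would report about 40% as membrane-associated, calculated as 40/(60 + 40), with about 100% recovery. I'd define it as activity sedimenting at 13,000 × g under these lysis conditions and use the same procedure for the cti mutants.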